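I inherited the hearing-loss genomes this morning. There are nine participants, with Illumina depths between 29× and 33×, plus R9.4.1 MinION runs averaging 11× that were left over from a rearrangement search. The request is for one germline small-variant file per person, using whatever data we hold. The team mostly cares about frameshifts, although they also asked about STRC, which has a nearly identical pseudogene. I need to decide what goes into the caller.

Frameshifts mean indels, and indels are what I would damage most by loading everything. Eleven noisy reads will disagree about the length of a homopolymer that thirty Illumina reads have measured well. I cannot trust a joint model to disregard them, even one trained at these depths. I could end up with around three times the overall error, so my default is Illumina alone.

STRC tempts me, because long reads can help in duplications. However, that is a benefit to expect near 30× Nanopore, and I cannot assume it at 11×. I will ask about more sequencing. Using joint calls just for that region would need its own validation.

These cutoffs rest on narrow evidence, and not every lab sees the same thing, so I want my own numbers. I will thin a truth genome withheld from training to 31× and 11×, then call it with each platform and with both. For SNPs and indels separately, overall and in repeats and duplications, I will compute (1 − joint F1)/(1 − best single-platform F1). The MinION reads stay out unless that comes in under one for our variants.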